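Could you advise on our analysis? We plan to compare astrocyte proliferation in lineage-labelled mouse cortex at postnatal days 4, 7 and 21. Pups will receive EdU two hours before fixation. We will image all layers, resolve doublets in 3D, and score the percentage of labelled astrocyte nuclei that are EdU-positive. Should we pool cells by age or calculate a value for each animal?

One fixed snapshot per animal raises the question of whether old events can pile up and pass for new ones. They can when the feature scored outlasts its cause by a varying time. Doublets are an example, holding about 20% of labelled astrocytes at all your ages although division nearly ceases, probably because later sisters often stay together.

Your score, however, comes from a two-hour EdU window. A pair left over from last week is negative unless it has copied DNA during that window, and cells that have done so are positive wherever they sit.

That is a standard proliferation measure, so proceed. Count every labelled nucleus, including both members of doublets, calculate one percentage per animal, and compare ages with animals as replicates, allowing for litter.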